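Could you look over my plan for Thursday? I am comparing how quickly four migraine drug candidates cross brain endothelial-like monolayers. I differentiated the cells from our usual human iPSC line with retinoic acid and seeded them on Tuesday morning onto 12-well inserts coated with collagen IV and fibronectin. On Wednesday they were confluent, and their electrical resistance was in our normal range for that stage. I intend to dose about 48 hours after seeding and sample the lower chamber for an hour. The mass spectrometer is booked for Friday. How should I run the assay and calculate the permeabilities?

Your cells come from a human iPSC line, and many such models are at their tightest about two days after seeding. Thursday is therefore a sensible choice.

A 48-hour assay causes trouble with brain endothelial-like cells made from mouse embryonic stem cells. Those need about a week of daily feeding on inserts, and earlier leakage blurs the differences between compounds. That slow schedule does not apply to your culture, and waiting could take you past its peak. Go ahead as planned.

1. Keep your established medium and feeding routine until dosing.
2. On Thursday, measure each insert and a coated, cell-free blank at the same temperature. Calculate transendothelial electrical resistance (TEER) as (insert resistance − blank resistance) × membrane area, and apply your usual acceptance threshold for this line.
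3. Assign replicate inserts to each candidate, spreading the TEER values evenly among groups. Run each candidate across cell-free inserts as well.
4. Add the drug to the upper chamber in warm assay buffer, together with a non-transported marker of similar size. Save some dosing solution to measure the starting concentration, C₀.
5. Keep the plate at 37 °C and sample the lower chamber at 15, 30, 45 and 60 minutes. Replace each withdrawn volume, and account for the removed drug when calculating the cumulative amount.
6. Read TEER again and sample the upper chamber, so that you can check barrier integrity and drug recovery.
7. After Friday's analysis, fit the linear part of cumulative amount against time to obtain dQ/dt. Calculate apparent permeability as Papp = (dQ/dt)/(A × C₀), where A is the membrane area.
8. Obtain the permeability of the cell layer from 1/Pe = 1/Papp − 1/Pblank, where Pblank comes from the cell-free inserts.

Compare each candidate with the marker, and repeat with independent differentiations before settling on a ranking.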